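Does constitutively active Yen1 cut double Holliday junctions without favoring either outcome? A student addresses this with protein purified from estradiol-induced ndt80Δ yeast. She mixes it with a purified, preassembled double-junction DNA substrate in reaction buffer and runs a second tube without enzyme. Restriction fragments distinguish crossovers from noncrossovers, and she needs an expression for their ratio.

The usual calculation subtracts an untreated control, which misleads if the enzyme displaces background products. That probably happens inside arrested cells, where continuing breaks supply young, cleavable noncrossover precursors. Her tubes, however, hold a fixed, purified substrate, so nothing supplies such precursors.

Each treated signal therefore equals the control signal plus the enzyme's contribution. Rearranging gives the ordinary ratio:

(treated crossovers − control crossovers) / (treated noncrossovers − control noncrossovers).

She can use it directly, reading a value near one as unbiased cleavage of this substrate.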